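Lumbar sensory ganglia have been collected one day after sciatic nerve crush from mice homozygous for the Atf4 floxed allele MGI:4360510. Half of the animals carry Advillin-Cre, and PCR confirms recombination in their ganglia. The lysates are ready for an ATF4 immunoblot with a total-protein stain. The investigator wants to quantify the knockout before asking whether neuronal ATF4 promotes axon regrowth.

Consider what produces a band. Its intensity is S = B + kLP, where B is background, k is detection sensitivity, L is loading and P is ATF4 abundance. The corrected signal C = (S − B)/L therefore tracks abundance.

Abundance itself requires an inducing stimulus, an undeleted gene and a usable transcript. Losing any one can empty the lane. In MGI:4360510, the loxP cassette interrupts the first splice donor, and the allele reportedly behaves as a null before Cre acts. Expect C to approach zero in both groups, making their ratio meaningless despite correct PCR results. That expectation rests on one colony and one tissue, so test your stock.

To isolate the insertion's effect, hold injury constant and leave Cre out. Crush nerves in wild-type and homozygous littermates, confirm injury with an ATF4-independent marker, and calculate R = mean C(homozygote) / mean C(wild type). Sequence the insertion junctions as well.

Judge R against the scatter among wild types, which must show a band. Near one, proceed to test deletion. Intermediate values demand wild-type controls throughout. Near zero, the line cannot answer a neuron-specific question.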